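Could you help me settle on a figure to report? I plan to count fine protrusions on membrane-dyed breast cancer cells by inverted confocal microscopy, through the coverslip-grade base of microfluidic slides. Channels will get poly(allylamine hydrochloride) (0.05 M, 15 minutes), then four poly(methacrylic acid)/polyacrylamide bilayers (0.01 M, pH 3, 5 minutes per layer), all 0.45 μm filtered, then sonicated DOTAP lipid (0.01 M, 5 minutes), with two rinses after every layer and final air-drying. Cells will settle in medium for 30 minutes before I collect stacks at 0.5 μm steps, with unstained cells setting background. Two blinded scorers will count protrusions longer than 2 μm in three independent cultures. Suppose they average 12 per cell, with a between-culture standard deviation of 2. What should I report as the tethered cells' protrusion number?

Since you are imaging through the coating, I first wondered whether it could hide faint protrusions. It would have to absorb or scatter enough light to push a dyed membrane tube down to background. A film of so few layers is roughly tens of nanometres thick, and neither the polymers nor DOTAP absorb appreciably at visible wavelengths. Filtering, sonicating and rinsing also limit particles that could scatter. Any loss should be far too small to change a count of structures over 2 μm long.

I also considered whether the coating survives in medium. Poly(methacrylic acid) and polyacrylamide assemble through hydrogen bonds at pH 3, so without crosslinking, some or much of that stack can dissolve at neutral pH. However, the electrostatically bound primer and first polyacid layer should remain, and that anionic surface can hold cationic DOTAP. To change your interpretation, the loss would have to release the cells or let them spread, so that you were counting adhesion structures. That matters more for long incubations or repeated washing than for 30 minutes of settling, and your stacks will already show whether the cells are stationary and rounded.

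I would report 12 ± 2 protrusions longer than 2 μm per tethered cell (mean ± between-culture SD, n = 3 independent cultures). Add the number of cells scored, and state that counts came from membrane-dye confocal stacks at 0.5 μm steps after 30 minutes of settling. The figure needs no correction for the coating.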